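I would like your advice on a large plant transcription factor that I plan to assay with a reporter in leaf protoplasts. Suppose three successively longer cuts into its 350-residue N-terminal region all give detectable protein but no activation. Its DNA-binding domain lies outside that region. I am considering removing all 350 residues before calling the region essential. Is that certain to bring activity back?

Make the full deletion, but no, it is not certain to restore activity. Such recovery is known from one viral construct in cultured animal cells, and is only a possibility in your plant protein. Without the test, though, you could call a dispensable region essential, because your shorter cuts may share one defect. Assay two clones beside wild type, empty vector and a shorter cut, with a blot. If activity reproducibly exceeds background, report the region as dispensable here, with the percentage. Otherwise, confirm accumulation, check folding and try another endpoint before claiming a requirement.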